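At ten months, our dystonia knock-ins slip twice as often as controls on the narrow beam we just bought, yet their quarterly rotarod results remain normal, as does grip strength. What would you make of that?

Most likely it's a real, mild coordination deficit. The beam demands precise paw placement, so it can catch what the rotarod misses. Quarterly practice may also help them compensate on the rod, even with months between sessions, so report that result as no detectable difference in repeatedly tested mice. Normal grip argues against weakness. Since the beam is new, you can't say the deficit began at ten months.

The main alternatives are hesitancy on unfamiliar equipment and a size difference. Train for two or three days on a wide beam, then film 12 and 6 mm crossings, scoring hindpaw slips per step blind and checking weight and sex. Slips that persist during steady walking and worsen on the narrower beam support incoordination, whereas freezing suggests anxiety.

Then try a younger, naive cohort on both tasks, rod first, to look for earlier onset and for a rod deficit without practice.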